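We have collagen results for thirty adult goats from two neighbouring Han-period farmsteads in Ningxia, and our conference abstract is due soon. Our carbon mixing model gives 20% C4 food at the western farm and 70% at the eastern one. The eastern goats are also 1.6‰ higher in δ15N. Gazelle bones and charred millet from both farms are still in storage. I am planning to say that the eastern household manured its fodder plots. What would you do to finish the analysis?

That claim would count as manure a rise that wild plants might supply unaided. In semi-arid northern China, uncultivated C4 herbs can carry about 2.3‰ higher δ15N than C3 herbs on the same ground.

Start by multiplying that offset by the difference in C4 intake. Here, 2.3 × (0.70 − 0.20) gives 1.15‰, and subtracting it leaves 0.45‰. If the forages differ in nitrogen content, use the share of dietary nitrogen coming from C4 plants instead.

Next, vary the offset from 1‰ to 5‰, because it depends heavily on which species the goats ate. The prediction then spans 0.5–2.5‰, which covers your observation. Include zero and negative offsets too, and carry through the errors in diets and herd means.

Evidence for this enrichment is inconsistent between places, so get those stored samples measured. If the gazelles' diets vary enough, their slope of δ15N against C4 fraction will estimate your local offset. The millet will show whether the crop itself was enriched. Unless a clearly positive remainder survives, write that wild forage can account for the difference, while foddering remains possible.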